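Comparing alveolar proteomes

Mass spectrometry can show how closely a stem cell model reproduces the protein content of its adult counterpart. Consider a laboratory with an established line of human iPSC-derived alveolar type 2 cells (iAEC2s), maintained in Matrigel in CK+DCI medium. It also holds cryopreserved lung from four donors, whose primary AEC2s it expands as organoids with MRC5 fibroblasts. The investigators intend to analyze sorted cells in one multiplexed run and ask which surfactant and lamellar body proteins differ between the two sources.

Grow the iAEC2s without fibroblasts, even though the primary cells need them in this medium. Identical conditions appear fairer, but MRC5 cells change iAEC2 identity within a week. SFTPC and NKX2-1 decline, and some cells enter a KRT17-positive, KRT5-negative transitional state. A lysate averages these cells with the rest, making the whole line appear less like an AEC2. Equal culture time also misleads, because iAEC2s reach confluence about three times sooner and gain KRT8 and KRT17 with prolonged culture.

The design therefore matches medium, confluence and harvest day. Pilot the growth rates and protein yields, then count backward.

Twenty-one days before harvest, seed each 24-well insert with 5,000 sorted primary AEC2s and 50,000 fibroblasts in 100 µL of 1:1 Matrigel and medium. Leave these unpassaged to preserve SFTPC. Seven days before harvest, plate dissociated iAEC2s alone in Matrigel droplets at 400 cells/µL. As a format control, also seed 10,000 per insert in 100 µL of the 1:1 mixture. Feed CK+DCI every other day, placing 500 µL beneath inserts.

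At harvest, isolate uncultured AEC2s from the same donors, since culture itself reduces maturation. Sort live cells, using EPCAM to exclude fibroblasts. Avoid an SFTPC reporter gate, which would conceal drift. Check an aliquot instead: established cultures are typically above 95% reporter-positive, and staining for KRT17, KRT8 and CLDN4 helps reveal transitional cells.

Correlate samples across variable proteins, and measure each sample's cycling fraction, because maturation falls as proliferation rises. State that feeders and culture duration differ, so cell origin cannot be assumed to explain every difference.

Evidence for the fibroblast effect is limited to one iPSC line, one fibroblast line and one medium, and the timings are working values. Test other combinations by measuring SFTPC and KRT17 after a week with and without feeders.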